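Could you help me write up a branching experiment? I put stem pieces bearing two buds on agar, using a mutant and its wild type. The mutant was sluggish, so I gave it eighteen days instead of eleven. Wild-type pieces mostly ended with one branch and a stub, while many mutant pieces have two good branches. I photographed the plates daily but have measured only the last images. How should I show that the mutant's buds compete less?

That extra week stands out. It may have let a dominant branch finish growing and its suppressed partner catch up, which also leaves two good branches. Measure both buds in every photograph. For each piece, plot top against bottom length, joining successive days. Diagonal paths show simultaneous growth and support your claim. Paths that follow an axis, then turn sharply toward the diagonal, suggest strong inhibition followed by release. Check against time whether the second bud started only as the first slowed, and compare how often each pattern occurs in each genotype.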